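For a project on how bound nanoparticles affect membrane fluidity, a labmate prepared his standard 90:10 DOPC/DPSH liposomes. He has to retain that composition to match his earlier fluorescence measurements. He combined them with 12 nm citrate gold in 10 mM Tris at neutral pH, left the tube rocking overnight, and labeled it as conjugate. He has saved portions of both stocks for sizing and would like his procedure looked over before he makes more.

That tube probably holds vesicles and gold side by side. At neutral pH, the ionized phosphate in DPSH repels citrate-coated particles, and an overnight wait is no dependable way to obtain the contact that bonding requires. Because adding a cationic lipid is ruled out, he should make the membrane positive temporarily.

Starting with liposomes at 9 mg/mL, he should add 1 M HCl gradually until the measured zeta potential changes sign. This is the decisive step, and it may take a pH near 2. Only the liposomes get this treatment, since gold acidified by itself clumps within minutes.

Next, he should deliver two 50 µL portions, three minutes apart, into 220 µL of stirring colloid containing about 1 mM gold atoms. Two hours of stirring, overnight dialysis against cold Tris and a pH check complete the preparation. The particles stay attached once the acid is gone.

Against his saved vesicles, success means roughly 15–45 nm more in Z-average, a single peak and polydispersity of about 0.2 at most. Zeta potential cannot confirm attachment by this route.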